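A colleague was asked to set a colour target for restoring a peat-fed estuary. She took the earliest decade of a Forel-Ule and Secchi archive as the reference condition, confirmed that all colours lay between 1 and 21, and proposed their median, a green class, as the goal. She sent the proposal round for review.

That green baseline may never have existed. Early crews sometimes carried only the Forel set (1-11), without Ule (12-21), so brown water received valid-looking low numbers. For every year, count classes of 12 or more among turbid samples, starting with Secchi depths of 2 m or less. If they are nearly absent, yet common in comparable water in full-scale years, treat that period as probably capped, even with no equipment change on file. Exclude it whole, since removing only turbid rows favours clear water, and base the target on other evidence.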